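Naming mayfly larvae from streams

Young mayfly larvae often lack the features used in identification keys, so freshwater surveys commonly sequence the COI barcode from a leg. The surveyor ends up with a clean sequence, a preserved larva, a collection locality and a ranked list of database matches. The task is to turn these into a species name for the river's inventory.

A match establishes similarity to a record, whose name may be mistaken. This holds even for a perfect match to a complete mitogenome, so raising the identity threshold is no remedy. The error is hardest to see when the true species has no correctly labelled sequence, because nothing in the results disagrees. The first three steps below therefore matter most.

1. List the mayflies plausible for the region and habitat, with their synonyms. Mark those lacking references for each marker you will use.
2. Collect several independent sequences per species, preferably from expertly identified adults or mature larvae. Sequence your own vouchers where none exist.
3. Trim all references, mitogenomes included, to the exact amplicon. Align them with the unknowns and construct a bootstrapped maximum-likelihood tree for each marker. Check that every reference clusters with independently identified members of its species, and suspend those that do not.
4. Compute pairwise distances among verified records as p = differing sites / compared sites. For example, 12 differences over 600 sites gives 2%. Place the cutoff between the within-species and between-species distances. If these overlap, distance alone cannot separate the species.
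5. Compare each larva with all records sharing its best hit's name. One identical record among otherwise distant ones is suspect, and the larva may belong to another species complex altogether.
6. Examine the specimen and sequence a second marker. Mitochondrial 16S can help because it brings in different reference records. Where results conflict, investigate both contamination and the reference.
7. Assign a name when the evidence agrees. Otherwise, make it provisional and retain the larva.
8. Challenge the finished database with known specimens that were not used to build it.

How often references mislead is poorly known, and a tree cannot tell misidentification from faulty assembly. An outlier may also be a real lineage. Hybrids and species that share mitochondria require nuclear markers.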